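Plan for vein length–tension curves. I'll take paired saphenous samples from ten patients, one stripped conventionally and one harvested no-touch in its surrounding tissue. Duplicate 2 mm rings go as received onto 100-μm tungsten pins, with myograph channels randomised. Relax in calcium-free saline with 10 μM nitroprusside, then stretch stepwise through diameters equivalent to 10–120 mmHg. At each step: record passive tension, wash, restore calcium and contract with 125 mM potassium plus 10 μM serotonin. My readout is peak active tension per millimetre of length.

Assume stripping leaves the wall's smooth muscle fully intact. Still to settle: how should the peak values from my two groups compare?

Peak active tension per millimetre depends on how much muscle lies in each length of wall, how fully it is activated and whether it reaches its optimal stretch. Paired rings with intact muscle should match on the first, leaving activation and stretch to consider.

Fat retained on the no-touch rings can release relaxing factors, take up serotonin and slow diffusion. To lower the peak appreciably, these effects would have to overcome a near-maximal combined stimulus. Much of fat's relaxing action works through potassium channels, and 125 mM potassium largely removes their ability to hyperpolarise the muscle. Serotonin at 10 μM leaves a margin for uptake, the lumen is open to the bath, and repeated washing limits accumulation of mediators. Any constrictors released by the fat or its nerves would likewise add little.

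The relaxing solution could also carry over unequally in the bulkier rings. However, nitroprusside is water-soluble and short-acting, so fat is a poor reservoir for it, and calcium re-equilibrates within minutes. This should mainly slow the response, with little effect on force read at its plateau.

Finally, the retained tissue bears some passive load, so the same equivalent pressure may correspond to a smaller diameter in no-touch rings. That would matter at a single preload, but the 10–120 mmHg sweep should reach or approach the broad optimum in both groups, and passive tension is subtracted at each step. Only a curve still rising clearly at the last step would indicate a missed peak.

The two groups should therefore give approximately equal peak active tensions, with paired ratios scattered around one, although their passive curves and the position of the optimum may differ. The denominator should be the length of the vein wall itself, excluding overhanging fat. Normalising to total weight or thickness would artificially penalise the no-touch rings.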